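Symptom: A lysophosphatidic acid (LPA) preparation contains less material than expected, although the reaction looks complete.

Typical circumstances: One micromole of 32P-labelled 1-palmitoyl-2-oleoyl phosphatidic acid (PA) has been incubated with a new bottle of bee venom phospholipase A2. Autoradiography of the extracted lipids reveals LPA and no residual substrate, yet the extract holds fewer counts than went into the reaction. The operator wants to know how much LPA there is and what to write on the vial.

Likely causes: LPA may have extracted poorly, or it may have lost its phosphate. Commercial bee venom enzyme can generate monoglyceride, which stays in the organic layer without a label while the 32P passes into the water. A clean autoradiograph is compatible with either cause. The responsible phosphatase is presumed rather than isolated, and there is no established percentage loss, so test the bottle in use.

Remedy:

1. Set up a pilot digest, sample it at several times, and carry a control without enzyme alongside. Where available, include PA labelled in the glycerol or sn-1 chain so that monoglyceride can be traced.

2. Account for the missing label, as this distinguishes the two causes. Count the input, organic layer and aqueous layer, then re-extract the aqueous layer with butanol. LPA moves into the butanol and inorganic phosphate stays behind.

3. Work out f = (phosphate counts with enzyme − phosphate counts without enzyme) / input counts. Assuming all PA was first converted to LPA, 1 µmol produces 1 − f µmol of LPA, f µmol of monoglyceride and 1 µmol of fatty acid, before handling losses.

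4. Develop a second plate in hexane/diethyl ether/acetic acid, about 60:40:1, to resolve neutral lipids that otherwise bunch at the front. Stain with primuline and compare with monoglyceride, diglyceride and fatty acid markers. Diglyceride points to dephosphorylation of PA as well.

5. Where monoglyceride builds up, cut the incubation time or enzyme dose, or switch to a purer preparation. For composition-sensitive work, recover LPA by preparative TLC and confirm its purity by staining. A fatty acid control cannot stand in for monoglyceride.

6. Determine the final amount by phosphate assay or as LPA counts / decay-corrected specific activity of the PA. The side reaction leaves that specific activity unaltered.

Labelling: Write "crude LPA with fatty acid, may contain monoglyceride" for now. Change this to "LPA plus fatty acid" only when both released phosphate and monoglyceride prove negligible.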